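How can a sound measurement give a wrong answer?

Chemists estimate crystal forms in fat by splitting a magnetic resonance signal into components. Allow only one curve shape per form, and an absent form can appear, probably because its term collects whatever another curve cannot describe.

Structural biologists often assume that a protein's signal fades equally fast with or without a peptide attached. If the bound signal fades faster, the fit compensates by reducing the bound fraction, and binding looks too weak.

In both cases, something assumed distorts something estimated.

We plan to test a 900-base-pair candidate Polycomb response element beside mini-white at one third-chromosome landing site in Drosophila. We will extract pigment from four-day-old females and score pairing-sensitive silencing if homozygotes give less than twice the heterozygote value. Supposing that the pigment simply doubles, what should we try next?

This plan also contains an untested constant, and any error in it will pass into the result.

| Case | Assumed | Distorted |
|---|---|---|
| Fat | Curve shape | Crystal fractions |
| Protein | Equal fading rates | Bound fraction |
| Fly | Twofold rise without silencing | Silencing strength |

If the unsilenced rise exceeds twofold, silencing is underestimated and a working element may be discarded. This calculation cannot be repaired by reanalysis alone, because the missing number requires another fly line.

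Mini-white alone can give roughly four to twelve times more pigment in homozygotes, depending on the landing site and for unknown reasons. A doubling can therefore conceal silencing.

Integrate the fragment-free reporter at the same site. Measure both zygosities of both lines, matched for age and sex, with 30 to 50 heads per extraction. Divide the test line's heterozygote/homozygote ratio by the control's, carrying through all four uncertainties. A score clearly above 1 indicates silencing. If it stays near 1, try other sites, each with its own control.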